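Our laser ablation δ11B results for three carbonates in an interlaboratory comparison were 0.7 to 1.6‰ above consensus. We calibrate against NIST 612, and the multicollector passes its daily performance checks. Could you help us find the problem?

My best bet is a glass versus carbonate bias, which daily checks won't catch. If you used larger spots or faster pulsing on the carbonates, the mismatch can shift mass bias. On a Neoma MS/MS with a nanosecond laser, spots wider than those on the glass can read high, as yours do, whereas older instruments tend to read low. Run one carbonate at the glass settings, then at two larger spot sizes, leaving the glass unchanged. If the offset grows, match ablation conditions, including spot diameter. If some remains, retune the gas for agreement rather than maximum signal.

If it persists, check that your NIST 612 value matches the organisers', since published values differ enough to shift all three. Then scan around masses 10 and 11 while ablating carbonate. Scattered Ca usually biases results low, but overcorrecting it gives high values, especially at low B/Ca.

Failing that, calibrate against a solution-characterised carbonate with similar B/Ca at identical settings, keeping a second as a check.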